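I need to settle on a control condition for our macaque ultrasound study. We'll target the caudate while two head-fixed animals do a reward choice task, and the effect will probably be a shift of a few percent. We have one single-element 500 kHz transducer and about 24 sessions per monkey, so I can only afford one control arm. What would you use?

I'd use an active control site, delivering the identical sonication to a brain region with no expected role in the task. With an effect of a few percent, sound, scalp sensation and arousal could each explain your result. An amplifier-off sham matches none of these, while a second site roughly matches them all and tests anatomical specificity.

Choose the site on each animal's images, aiming for similar depth, skull thickness and distance from the ears. At 500 kHz the focus is typically a few millimetres wide but centimetres long, so simulate the whole beam and keep it out of the striatum, thalamus, and orbitofrontal and cingulate cortex. Medial somatosensory cortex representing the leg is a reasonable candidate if the geometry allows. Avoid the lateral ventricle, which is too close to the caudate.

Run 12 sessions per site in each monkey, randomised within pairs, with the same setup time and fluid schedule. If you're testing immediate effects, sonicate a random half of trials at both sites. The unsonicated trials cost no extra sessions, and comparing the sonicated-minus-unsonicated difference between sites removes much of the daily drift. Ramp the pulse edges over a few milliseconds if their length permits, and play the same masking sound throughout. For a lasting offline effect, use a presonication baseline block instead and leave at least 48 hours between sessions.

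Before committing, simulate a shift of the expected size in your existing behavioural data. Twelve sessions per arm gives 80% power only for a difference of about 1.2 between-session standard deviations in each monkey. Fix one primary measure beforehand, treat sessions as the replicates, and report each animal separately.

If no neutral beam path exists, defocusing over the same entry point is the next best choice, although it matches skull vibration less well. If your prediction is lateralised, I'd compare left with right caudate instead, since opposite choice biases control for general arousal and every session tests your target.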